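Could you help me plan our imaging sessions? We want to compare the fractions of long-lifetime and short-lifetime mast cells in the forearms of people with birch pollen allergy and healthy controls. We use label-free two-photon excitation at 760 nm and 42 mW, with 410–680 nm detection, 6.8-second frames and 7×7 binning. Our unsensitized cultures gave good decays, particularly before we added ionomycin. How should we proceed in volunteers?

A cell enters your data only when it emits enough photons to be noticed and fitted. In unsensitized cultures, that favors resting, long-lifetime cells. Living dermis reverses the order, for unknown reasons, making short-lifetime cells about 2.5 to 2.7 times brighter. Build your sessions around the dim, long-lifetime group, or you are likely to undercount it.

1. Find capillary loops at depths of 80–120 µm and look for granular cells roughly 10 µm across. Inspect gaps in the collagen second-harmonic image for faint, round cells too.

2. Fit each decay with two exponentials. From amplitudes a and lifetimes τ, calculate τm = (a1τ1 + a2τ2)/(a1 + a2). Begin with groups below 800 ps and above 1,000 ps, but examine your distribution, because the long group can average just under 1,000 ps in allergic skin.

3. Check morphology for every candidate. Elastin sits near 1,600 ps, and dendritic cells and some macrophages overlap with mast cells in lifetime. Expect some misclassification even so.

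4. Record pilot counts for both groups at matched depths. The expected ratio comes from a single instrument, with little evidence in allergy, so verify it, especially in darker skin. Hold power at one safe value, since signal follows power squared and photons/mW will not transfer between powers.

5. Set exposure = pilot time × required photons / pilot photons, using the long-lifetime group's binned counts. This is the decisive step. Expect those cells to need nearly triple the bright group's exposure or binned area, and choose a detection threshold that retains them.

6. Revisit some fields in both allergic and control participants with longer exposure and a lower threshold. If the long-lifetime fraction climbs, adopt the more sensitive settings and check again.

7. Present your results as lifetime groups. These images alone cannot confirm cell identity or establish that a cell has degranulated.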